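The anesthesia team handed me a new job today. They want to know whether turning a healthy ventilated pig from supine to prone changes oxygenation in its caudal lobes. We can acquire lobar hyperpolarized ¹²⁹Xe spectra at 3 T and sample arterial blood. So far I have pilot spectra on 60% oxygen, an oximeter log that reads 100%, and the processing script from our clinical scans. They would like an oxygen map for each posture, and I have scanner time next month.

I should calibrate the red blood cell (RBC) shift against arterial oxygen pressure in our own pigs before making any map. The clinical logic says that a higher shift means higher saturation, with little change once hemoglobin is full. In pigs, more oxygen lowers the shift, and the decline seems to persist past saturation. Borrowing that logic could make me call an improvement a deterioration.

For planning, I will take RBC shift ≈ 208.8 − 0.01 × (PaO₂ − 180) ppm between about 180 and 390 mmHg. From 40% to 100% oxygen, I should expect a drop near 2 ppm, about 10 Hz of broadening, and an RBC-to-membrane ratio about a fifth higher.

I will collect the calibration in one posture at 40%, 55%, 75% and 100% oxygen, in random order with identical inflation. Each level gets about 20 minutes to settle and a blood gas right before the scan. Any gadolinium waits until all xenon work is finished.

The script's human bounds may shut out the pig peak, so I will reset them and initialize from our mean spectrum. I will fit in the time domain, with Lorentzians for gas and RBC and a Voigt line for membrane.

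Beside each gas-referenced shift I will list the RBC-membrane separation. The membrane should stay within about 0.1 ppm of its baseline. Two peaks traveling together would point to the reference.

Then I will regress shift on measured pressure, using the middle levels to compare a straight line with a − b × ln(PaO₂). Linewidth and its interaction with shift enter my pressure predictor only if they help in animals left out of the fit.

Only then will I compare postures, each lobe against itself, since shifts and widths differ by region. The planning numbers are weakly supported, and regional maps calibrated on systemic blood are unvalidated. I will label ours exploratory and restrict them to healthy pigs.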